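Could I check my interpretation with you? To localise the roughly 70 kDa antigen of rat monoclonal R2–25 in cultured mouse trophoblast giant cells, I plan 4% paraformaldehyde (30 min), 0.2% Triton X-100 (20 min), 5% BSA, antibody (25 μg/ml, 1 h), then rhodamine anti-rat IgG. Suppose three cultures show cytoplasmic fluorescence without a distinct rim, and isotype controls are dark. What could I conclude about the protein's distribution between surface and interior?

I start by asking where the rule that a surface protein gives a rim comes from. It works in rounded cells and tall epithelia, where I look along several micrometres of side wall and the membrane signal adds up into a line. It also assumes that the upper and lower membranes are far enough apart to be resolved from the interior.

Cultured trophoblast giant cells largely lack that shape. They spread very widely, and away from the nucleus they may be roughly a micrometre or two thick, comparable to a confocal section. I would see both membranes face on, superimposed on the cytoplasm. Even abundant surface antigen could give a diffuse or speckled sheet with no rim.

The preparation adds a second problem. Triton admits antibody to the interior, so both pools stain together, and a surface pool holding a few percent of the protein would be swamped. Twenty minutes in detergent could also remove loosely attached membrane antigen. Fixation should retain much of the protein, so I worry less about extraction than about masking. The dark isotype controls argue against nonspecific IgG binding, but cannot tell me which side of the membrane is labelled.

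I could therefore conclude that these cells contain the antigen, probably with a substantial intracellular pool if the signal fills the thicker region around the nucleus. I could not conclude that it is absent from the surface, or estimate the ratio between surface and interior. To find out, I would apply R2–25 to live cells at 4 °C to suppress uptake, wash, fix and add secondary antibody without detergent. I would include the isotype control, exclude damaged cells with a fixable viability dye, and check that an antibody against a cytoskeletal protein stays dark. Staining of those intact cells would demonstrate a surface pool, with or without a rim.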